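You can't see what something does if your control already has it. Take TRPM2, a human ion channel that calcium drives into an inactive state. Wash with ordinary calcium-free solution and it seems permanently dead. Mop up calcium more aggressively, and some activity returns. Probably the inactive channel binds tightly enough to capture mere traces. So "washed" needn't mean "empty".

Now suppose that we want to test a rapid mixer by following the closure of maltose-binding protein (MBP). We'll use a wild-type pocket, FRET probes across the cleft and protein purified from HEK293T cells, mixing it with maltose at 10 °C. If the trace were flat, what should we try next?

You might say that closure was too fast to catch. But we too have trusted washing to reset a protein, and an occupied site can't respond. Where the channel has calcium, MBP may have something from its host, and we'd be faulting the mixer for a movement that never happened.

Wild-type MBP can purify from these cells closed, apparently with a ligand that withstands washing and ion exchange, notwithstanding maltose's micromolar affinity. Since that ligand seems to travel with the protein, cleaner buffer is a poor bet. Weaken the pocket with W340A. Confirm by ordinary titration that the mutant switches, going up to 10 mM maltose for 97% occupancy, then return to the mixer with lower concentrations and a buffer-only shot for comparison, since even real closure may finish within the dead time.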